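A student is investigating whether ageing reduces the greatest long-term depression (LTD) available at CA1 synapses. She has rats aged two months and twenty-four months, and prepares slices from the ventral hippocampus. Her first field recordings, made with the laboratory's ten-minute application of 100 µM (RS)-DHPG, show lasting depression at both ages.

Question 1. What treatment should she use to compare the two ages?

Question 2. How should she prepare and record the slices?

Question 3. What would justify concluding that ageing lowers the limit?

Answer 1. The usual approach is to compare both ages at 100 µM, but this confuses sensitivity with capacity. In young adult rats, that concentration gives only around half-maximal LTD, the EC50 being roughly 70 µM in ventral CA1 and 120 µM in dorsal CA1. Old slices might respond less simply because they need more drug. She should give separate slices vehicle, 10, 30, 100, 300 or 1,000 µM for ten minutes. If restricted to one concentration, she should choose about 1 mM, although that alone cannot demonstrate a plateau.

Answer 2. She should cut both ages identically and keep the first four or so complete slices from the ventral end. For 1 mM, she can dissolve 3.7 mg freshly in 20 mL of saline and check the pH. This avoids the 10% dilution caused by a 10 mM stock in water.

Before treatment and after 40 minutes of washout, she should record responses at one to ten times threshold. A line fitted to field EPSP slope against fibre volley amplitude controls for fibre recruitment. Each slice then gives LTD (%) = 100 × (1 − gradient after / gradient before).

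Answer 3. She needs a lower plateau in the old rats. For each age, she should fit LTD = maximum × C^h / (EC50^h + C^h), with C as concentration and the Hill slope h unconstrained. Extra sum-of-squares F tests should compare the maxima and, separately, the EC50 values.

Each plateau counts only if it is well constrained and the top two concentrations give similar LTD. The guidance rests on little evidence, all from young adult males, so she should add 3 mM if either curve is still rising, as she would routinely for dorsal tissue. Finally, because millimolar selectivity is uncertain, she must show that fibre volleys hold steady and that blocking both mGlu1 and mGlu5 prevents the depression.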